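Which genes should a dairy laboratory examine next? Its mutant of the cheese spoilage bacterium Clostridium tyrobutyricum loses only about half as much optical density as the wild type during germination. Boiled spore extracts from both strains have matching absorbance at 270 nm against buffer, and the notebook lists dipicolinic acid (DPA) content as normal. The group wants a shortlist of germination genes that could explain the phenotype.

**1. What must be settled before choosing genes?**

DPA content must be, because missing DPA also shrinks the optical density drop.

**2. Why don't the matching extracts settle it?**

Other compounds absorb at 270 nm, so nearly DPA-free spores can read high even unheated. How often this happens across species is unknown.

**3. What should the group do?**

Split every preparation, boil half for an hour, and keep half at 37°C. Subtract the unboiled supernatant's absorbance from the boiled one's, then confirm by terbium fluorescence against DPA standards. If DPA is absent, examine its synthesis and uptake first.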